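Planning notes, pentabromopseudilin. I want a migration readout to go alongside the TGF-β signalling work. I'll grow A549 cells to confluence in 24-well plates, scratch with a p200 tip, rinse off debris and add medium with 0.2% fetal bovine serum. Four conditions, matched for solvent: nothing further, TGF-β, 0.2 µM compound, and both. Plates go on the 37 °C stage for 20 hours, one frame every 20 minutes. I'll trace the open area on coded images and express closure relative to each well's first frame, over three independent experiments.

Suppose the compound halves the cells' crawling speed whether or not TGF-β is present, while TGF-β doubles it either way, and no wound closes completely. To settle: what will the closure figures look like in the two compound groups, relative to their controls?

Let's start with the geometry. While the gap stays open, the area covered is edge length times speed times time. For similar starting widths, fractional closure therefore tracks speed, and since no wound closes, we have no ceiling to compress the differences.

We should ask whether division also fills the gap, because a compound that stops growth could then look like a migration inhibitor. A549 cells double roughly daily in full serum, but ours are confluent, in 0.2% serum, and watched for only 20 hours. TGF-β tends to restrain their growth further. Division would have to supply about half of control closure, and be abolished by the compound, to mimic a halving. Here it is probably a minor contribution, and we can check for mitoses in the movies. We have also stipulated that crawling itself slows.

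So we expect each compound group to show about half the closure of its matched control. Setting solvent alone at 1, we get about 2 for TGF-β, 0.5 for compound and 1 for both. If solvent wells close 30%, that means roughly 60%, 15% and 30%. The combination will resemble untreated cells, but TGF-β still doubles closure in the compound's presence, so this pattern would not show blockade of its signalling.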